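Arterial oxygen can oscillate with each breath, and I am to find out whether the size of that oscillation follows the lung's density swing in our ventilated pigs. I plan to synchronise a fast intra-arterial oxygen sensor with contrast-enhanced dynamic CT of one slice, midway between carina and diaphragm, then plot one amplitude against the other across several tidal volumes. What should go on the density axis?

My slice stays still while the lung slides through it. In pigs imaged this way, density increases headward, so incoming tissue probably blunts the inspiratory fall. Since labs report mixed results, I'll look for myself. In a few ventilated animals, I'll compare three simultaneous, adjacent 5 mm slices at matching breath phases and track a landmark.

Oxygen reflects the whole lung, which this check won't vouch for. My axis will show the uncorrected fixed-plane fall, described as probably conservative for that tissue only if density rises headward and the landmark moves tailward.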